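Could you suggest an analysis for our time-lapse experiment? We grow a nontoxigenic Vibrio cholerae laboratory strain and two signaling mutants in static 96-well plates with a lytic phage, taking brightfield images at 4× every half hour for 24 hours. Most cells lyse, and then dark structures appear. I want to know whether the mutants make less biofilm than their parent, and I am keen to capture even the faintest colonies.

Overcounting is your bigger risk. Following lysis, matrix-poor strains can develop big clumps absent from the parent, and a sensitive threshold could erase or reverse the true difference.

Repeat the run including a matrix-null strain, such as a vpsL deletion, with phage. Uninfected controls may never show the clumps. Measure its objects across time, and pick an upper area limit below them but above mature parental colonies. Apply that limit to all strains before summing inverted intensity. This filter has had little testing, so confirm that fresh infected null wells read almost zero while real colonies remain.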